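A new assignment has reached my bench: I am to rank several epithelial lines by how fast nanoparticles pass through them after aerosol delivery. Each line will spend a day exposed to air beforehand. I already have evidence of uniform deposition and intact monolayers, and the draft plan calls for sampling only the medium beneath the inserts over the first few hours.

Uniform deposition doesn't guarantee uniform exposure. One line may accumulate several times more surface fluid than another, leaving particles more dilute and farther from the cells, and I could wrongly call it slow.

I'll measure that fluid on spare inserts at dosing time, without rinsing. Ten times its volume in µL, divided by area in cm², gives depth in µm, to which I'll add the aerosol's liquid. Afterwards, I'll keep apical washes, cells and basal medium apart at early and late harvests. Depth's role remains unconfirmed, so I'll vary it before blaming any delay on the epithelium.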